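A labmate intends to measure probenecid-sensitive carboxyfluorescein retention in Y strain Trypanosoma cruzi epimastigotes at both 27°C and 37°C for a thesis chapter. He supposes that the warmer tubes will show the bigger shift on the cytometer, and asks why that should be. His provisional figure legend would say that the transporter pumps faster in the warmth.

He can expect the pattern. Probenecid adds few cells to the retaining gate at 27°C and something like three to eight times as many at 37°C, as do indomethacin and azide. The reason, however, is unsettled. Export might be quicker, the treatments might be more potent when warm, or dye loading might differ. A shift measures the contrast between treated and untreated cells, so it cannot be read as a pumping rate.

His design is sound, because the cool tubes alone could hide the transport. At each temperature he should keep 7.5 mM probenecid present through half an hour of loading, using 5 µM carboxyfluorescein diacetate in glucose-containing RPMI, and half an hour of dye-free efflux. Gates should come from controls at the matching temperature. Reading some cells directly after loading will separate a loading difference from blocked efflux, and a dead-cell stain will expose killing at 37°C.

He should make 37°C his detection condition and word the legend as a difference in probenecid-induced retention, leaving out pump speed.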